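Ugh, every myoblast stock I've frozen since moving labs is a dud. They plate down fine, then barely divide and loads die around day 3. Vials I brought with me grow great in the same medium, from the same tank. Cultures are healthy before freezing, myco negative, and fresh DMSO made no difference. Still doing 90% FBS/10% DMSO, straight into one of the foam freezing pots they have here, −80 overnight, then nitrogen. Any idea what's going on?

My best bet is the cooling rate in those foam pots, since containers meant to give 1 °C per minute can differ about threefold. Your old vials largely clear the medium, tank and thawing, and cells injured during freezing can look fine the next day, then stall and die. Check that the pot is meant for your vials, has its metal ring if the design needs one, and closes properly. Start it at room temperature, fill empty slots with dummy vials containing 1 mL of medium, and leave space around it. Check the freezer's actual temperature too.

Before freezing more, log a few runs with a thermocouple in a vial of freezing mix: −10 to −40 °C should take about 30 minutes. If it's much quicker, swap pots or add insulation and measure again.

Next is the FBS, if you freeze with a different bottle or lot from the one in your growth medium. Third is the cells' age or density, since high passage or nearly confluent myoblasts can look healthy while leaving the cell cycle.

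Expand one old vial briefly, harvest at 50 to 60% confluence and split it four ways: foam pot versus a borrowed Mr. Frosty with fresh isopropanol, each with your mix versus a commercial freezing medium. Replate some unfrozen too. After a few days in nitrogen, thaw and count live and dead cells on days 1 and 4.

If failure follows the pot or the mix, replace it. If the unfrozen cells struggle, look at the harvest, especially trypsin strength and timing. If only the four frozen groups fail, try another −80 and transfer to nitrogen on dry ice. Meanwhile, guard your remaining original vials.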